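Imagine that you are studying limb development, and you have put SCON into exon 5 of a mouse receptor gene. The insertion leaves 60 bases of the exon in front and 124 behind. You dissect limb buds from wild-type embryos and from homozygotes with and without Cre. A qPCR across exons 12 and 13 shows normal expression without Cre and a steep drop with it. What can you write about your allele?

You can write that RNA containing exons 12 and 13 is there, but you cannot yet call it intact. Think about the strong splice donor you introduced. It needs an acceptor, and exon 6 offers one. If they pair, your 124 bases disappear with the cassette. That can happen to a share of transcripts even without Cre. Remove the cassette's branch point, and at an affected locus it happens to just about all of them.

So move your measurement. Span the boundary between those 124 bases and exon 6, and calculate 100 × 2^(−ΔΔCt), relative to wild type, for both assays. If the boundary reads lower, suspect skipping. Then amplify from exon 4 into several later exons, and sequence the bands, especially any that run 124 bases short.

Why was 124 a sensible choice? Three does not divide it, so skipping shifts the frame, and you can check for an early stop. With 123, you might still make a working receptor.

Will your gene skip? Different labs see different things, and we have no general frequency. You have to test your embryos.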